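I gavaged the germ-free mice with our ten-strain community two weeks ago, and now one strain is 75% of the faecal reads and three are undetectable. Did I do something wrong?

Probably not. Defined communities rarely keep their input proportions, and one dominant strain with a few missing is a common result.

The three may simply be below your detection limit, with lysis bias and 16S copy number exaggerating the skew. Next likeliest is that they were outcompeted, or went in with poor viability, especially if they are strict anaerobes. Run strain-specific qPCR on the faecal DNA and sequence any saved inoculum. Positive qPCR means they are present but rare, while absence from the inoculum reads points to preparation or detection. Dead cells give reads too, so only plate counts confirm a live dose. Check caecal contents before calling a strain lost.

If all ten are present and stable at weeks three and four, I'd carry on. Otherwise, use fresh cultures handled in pre-reduced medium, aim for 10⁷ to 10⁸ CFU per strain, and gavage two or three times, a couple of days apart. In new mice, give the weak colonisers up to a week's head start, which usually helps more than lowering the dominant strain's dose. Any that still fail can be tested alone and replaced with a mouse-derived isolate if necessary.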